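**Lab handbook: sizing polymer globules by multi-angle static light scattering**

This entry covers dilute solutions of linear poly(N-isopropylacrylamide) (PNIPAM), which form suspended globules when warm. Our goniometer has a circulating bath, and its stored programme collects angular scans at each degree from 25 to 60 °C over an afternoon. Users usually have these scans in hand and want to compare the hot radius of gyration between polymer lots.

1. Jump each lot from 25 to 60 °C at the same concentration and rate, at least 10 °C/min, using a preheated bath. Faster heating makes smaller globules, and waiting in water does not undo the larger size left by slow steps.
2. Scan once the temperature settles. Be prompt in saline or phosphate-buffered saline, where clumping can last hours.
3. Record the sample's measured heating rate, medium and time since heating, because radii are comparable only when these match.
4. Run the stored programme separately, because a jump cannot locate the transition.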